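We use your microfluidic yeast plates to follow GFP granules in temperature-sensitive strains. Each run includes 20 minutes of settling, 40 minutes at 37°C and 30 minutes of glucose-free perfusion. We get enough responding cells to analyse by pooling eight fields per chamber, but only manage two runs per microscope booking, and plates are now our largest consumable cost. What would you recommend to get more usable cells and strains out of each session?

I'd first test a shorter 37°C step, then put two strains in each chamber. An hour at 37°C can itself suppress glucose starvation granules. The effect of 40 minutes is less certain, but it may be costing you responding cells as well as time.

1. Compare 10, 20 and 40 minute shifts with an unshifted control, using wild type in tubes to save plates. Use the shortest that still gives each mutant's known phenotype, provided wild type stays near its unshifted response. For alleles that need longer than that allows, try an hour at 33°C before loading, keep the chamber at 33°C, and confirm loss of function.

2. Compare that response with your usual chamber result. If tubes do much better after the same shift, suspect glucose carryover. Rinse the inlet wells with glucose-free medium, prime the line, and use a fluorescent dye to check that exchange takes only a minute or two.

3. Mix strains after labelling one with a red protein marker or fluorescent concanavalin A. This halves the plate cost per strain and can give you an internal wild-type control. Swap the labels once to check that they have no effect.

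4. Cut settling to 5 to 10 minutes, provided cells stay put and show no foci before starvation. With 10 minutes of settling, a 10 minute shift and 30 minutes of starvation, three runs take 150 minutes against 180 for your current two. Granules form within about 10 minutes and can begin resolving by 30, so score early too and trim the perfusion if you can. Allow for changeovers and cooling, since a warm stage starts the next shift early.

5. Load mid-log cells, gently dispersed, as densely as you can while keeping a monolayer you can segment. Image every chamber in each run, and try 12 to 16 fields per chamber every 3 to 5 minutes if you don't need fast kinetics. Prepare the next plate while the current one runs.

For strains where you only need the percentage of cells with granules, shift and starve in tubes at staggered times, then image in a warmed, concanavalin A coated glass-bottom 96-well plate. That is likely to be your biggest saving, leaving the microfluidic plates for following individual cells through assembly and recovery.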